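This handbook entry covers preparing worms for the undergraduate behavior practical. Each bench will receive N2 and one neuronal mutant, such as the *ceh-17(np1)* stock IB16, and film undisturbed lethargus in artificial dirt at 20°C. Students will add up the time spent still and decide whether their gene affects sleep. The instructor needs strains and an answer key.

1. Genotype both strains for *fln-2(ot611)* by allele-specific PCR, because IB16 carries it.
2. Before term, backcross IB16 to an *ot611*-free wild type, keeping *np1* and losing *ot611*. The stock's background conceals reduced quiescence, which outcrossing exposes. Whether *ot611* causes the concealment is unknown, so PCR alone cannot clear a strain.
3. Have students plot each sleep bout against the preceding motion bout. Wild-type sleep lengthens after longer motion, whereas neither mutant line shows detectable lengthening.
4. Base the answer key on the outcrossed line, since stock totals can make *ceh-17* look unnecessary.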